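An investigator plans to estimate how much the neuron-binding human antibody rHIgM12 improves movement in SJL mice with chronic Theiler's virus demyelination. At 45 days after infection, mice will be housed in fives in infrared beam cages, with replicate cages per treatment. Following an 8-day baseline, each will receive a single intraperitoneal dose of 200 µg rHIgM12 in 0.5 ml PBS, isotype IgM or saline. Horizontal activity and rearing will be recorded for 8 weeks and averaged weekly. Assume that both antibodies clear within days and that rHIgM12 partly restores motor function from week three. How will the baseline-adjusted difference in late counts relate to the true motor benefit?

If this experiment gave a wrong estimate despite well-behaved saline and isotype groups, the likeliest weak point would be the conversion of movement into beam counts, which neither control calibrates.

With five mice in a cage, one animal can block a beam that another is crossing, so some movements go unrecorded. The loss could be appreciable, but a similar fractional loss in baseline and late recordings largely cancels when change is expressed relative to baseline. To erase a benefit, the counter would have to be near saturation, or treatment would have to change huddling substantially. Five impaired mice moving intermittently are unlikely to saturate it, and much huddling occurs during rest, when there is little movement to miss. Mild compression is more plausible than a lost or reversed effect.

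Spontaneous activity also reflects willingness to move. An antibody that caused malaise or arousal could change counts without changing motor ability, and the isotype would miss any such effect that depended on neuronal binding. However, the antibodies clear within days, whereas the benefit begins in week three. A separate behavioural effect would have to persist for weeks, and nothing given suggests one. Habituation, ageing and disease progression also occur in the concurrent controls and are accounted for by that comparison.

The baseline-adjusted late difference should therefore track the true benefit in direction and timing, and give a reasonable estimate of the gain in spontaneous movement. From about week three, rHIgM12 cages should show more horizontal activity, and probably more rearing, than either control, which may appear as a smaller decline. The result is best reported as a percentage change in activity per cage, since it need not equal the percentage of strength or coordination restored.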